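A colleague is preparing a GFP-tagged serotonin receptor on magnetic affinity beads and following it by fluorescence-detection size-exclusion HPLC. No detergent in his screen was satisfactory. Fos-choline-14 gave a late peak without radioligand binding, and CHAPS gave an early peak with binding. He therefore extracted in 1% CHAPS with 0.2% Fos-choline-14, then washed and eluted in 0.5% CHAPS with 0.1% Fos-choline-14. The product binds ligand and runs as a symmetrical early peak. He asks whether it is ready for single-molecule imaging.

It probably is not, because the early peak suggests oligomers, which can look uniform and bind well. Pairing the detergents was sensible, but a fivefold excess of CHAPS favors the same clustering as CHAPS alone. He should cut CHAPS to 0.1% and keep at least an equal weight of Fos-choline-14 at every stage. CHAPS can protect binding far below its critical micelle concentration of about 0.5%, since the other detergent provides the micelles.

He should repeat the run as follows.

1. Make all purification buffers with 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM of a suitable ligand. Add cholesteryl hemisuccinate at a tenth of the detergent weight.
2. Suspend membranes at 2 mg/mL protein in 0.25% Fos-choline-14 and 0.1% CHAPS (w/v), with 1 mM PMSF. After five minutes at room temperature, spin for 45 minutes at 100,000 × g.
3. Wash and elute the beads in 0.1% of each detergent. Use that same composition for the HPLC mobile phase, and collect the monomer peak.
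4. Confirm particle size by negative-stain electron microscopy.
5. Dilute the monomers into 0.1% CHAPS with 0.01% cholesteryl hemisuccinate for saturation binding, and precipitate with gamma globulin and PEG before filtering. Multiply Bmax in pmol/mg by the fusion's mass in kDa and divide by one million to get the apparent active fraction. It may be only a tenth, however bright the GFP is.
6. If adjustment is needed, fix Fos-choline-14 and titrate CHAPS, taking the lowest level that preserves binding in the monomer peak.
7. Compare affinities with those in mammalian membranes, and test G protein activation in nanodiscs.

These amounts come from one receptor, melatonin MT1, and it is unclear whether the ratio or the absolute CHAPS level matters more. His own sizing and binding measurements must confirm that they transfer.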